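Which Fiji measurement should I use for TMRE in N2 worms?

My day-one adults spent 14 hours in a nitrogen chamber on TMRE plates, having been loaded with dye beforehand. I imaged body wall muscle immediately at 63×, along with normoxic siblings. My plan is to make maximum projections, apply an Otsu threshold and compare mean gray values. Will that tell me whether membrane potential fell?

Best answer: It could miss a real fall. Hypoxia produces mitochondrial protein aggregates, including in N2, and TMRE labels them as bright puncta. Projecting and thresholding both favor those puncta, which can inflate your hypoxic values.

Work on background-subtracted single slices instead. Draw a generous mitochondrial mask, find compact spots brighter than the adjoining mitochondrion, dilate them by about one resolution width, and cut them out. Keep settings identical between groups. Divide each worm's median remaining intensity by the same-day normoxic value, and give puncta counts separately. The bias is unmeasured, so compare results with and without exclusion.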